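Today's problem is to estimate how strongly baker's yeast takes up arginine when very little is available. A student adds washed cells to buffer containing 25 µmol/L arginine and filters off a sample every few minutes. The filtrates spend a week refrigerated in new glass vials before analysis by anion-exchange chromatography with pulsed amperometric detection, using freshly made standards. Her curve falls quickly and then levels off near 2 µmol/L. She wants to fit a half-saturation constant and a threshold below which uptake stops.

Before fitting anything, ask what stored water would read. Arginine barely binds this column, and unwashed glass contributes an overlapping peak that grows with time. A refrigerated week can add roughly 2 µmol/L, enough to create her entire threshold and distort the constant. Fresh standards cannot cancel that growth. The size is poorly established, so she should inject water from her own vials, fresh and after a week, and express the peak as apparent arginine, b. Only concentrations above 20b have less than 5% bias. To fit the tail, she should repeat the experiment in polypropylene, with stored blanks.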